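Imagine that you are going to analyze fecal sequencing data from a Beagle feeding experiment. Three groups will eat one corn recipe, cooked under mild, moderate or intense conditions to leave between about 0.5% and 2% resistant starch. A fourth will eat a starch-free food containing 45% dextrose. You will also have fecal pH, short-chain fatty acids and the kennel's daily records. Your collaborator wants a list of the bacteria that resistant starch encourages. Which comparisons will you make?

It is tempting to pool the corn groups and test them against dextrose. You can expect an impressive list that way. But food with that much dextrose gives Beagles diarrhea, and they eat less and lose weight. Their microbiota changes sharply, fecal pH rises and short-chain fatty acids fall by around two-thirds. We suspect that the illness produces those changes. Sequencing cannot tell you, from that contrast, which bacteria are responding to resistant starch.

So open the kennel records first. Look at fecal dry matter, intake, weight and stool scores. With 1 for liquid and 5 for hard, you want 3.5–4. Repeated scores below 3, or declining intake and weight, mean that a diet has failed.

Next, get resistant starch values for the finished foods and make all six pairwise comparisons. Do the corn groups overlap while the dextrose group sits far away? Then that one group is driving your result.

Now analyze the tolerated diets by themselves. Across this fourfold range, versions of a corn recipe give nearly the same microbiota and similar total fatty acids. Their pH and fatty acid proportions do differ, but they don't line up with resistant starch. Laboratories don't all see the same pattern, so test for a dose response in your own data.

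If you can reach your collaborator before feeding starts, ask for a pilot. A few dogs should eat the control for up to two weeks, with those same health measures compared against their normal diet, and stop if they meet the failure criteria. A control that passes can stay. For one that fails, exchanging dextrose for pregelatinized starch will perhaps help, and a second pilot will tell you.

If the samples are already in the freezer and the controls had diarrhea, report that illness and build your list from the tolerated corn diets, even if the list comes out empty.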